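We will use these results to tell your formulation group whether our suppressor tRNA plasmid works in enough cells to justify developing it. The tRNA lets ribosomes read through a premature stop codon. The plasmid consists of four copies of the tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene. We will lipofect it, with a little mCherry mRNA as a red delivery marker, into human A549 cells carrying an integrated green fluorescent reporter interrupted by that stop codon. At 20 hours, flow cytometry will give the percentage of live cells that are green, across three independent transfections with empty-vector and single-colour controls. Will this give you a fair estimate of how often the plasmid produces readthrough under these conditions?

A green cell needs the plasmid to reach its nucleus, the tRNA to be made and charged, and the reporter to be translated past its stop. Can such a bare plasmid manage that? Transfer RNA genes carry internal polymerase III promoters, so no separate mammalian promoter is needed. The bacterial backbone can stimulate innate DNA sensing, but that belongs to the product being tested, and any resulting background fluorescence should appear with empty vector too.

What else might the mCherry mRNA do? It is translated in the cytoplasm, so a cell can turn red without any plasmid entering its nucleus. That would mislead me if red cells were assumed to contain working plasmid. Here the denominator is all live cells, so the estimate does not rest on that assumption. The mRNA also has a stop codon that the tRNA might suppress, but a little extra message adds few stops to the cell's own supply, making competition unlikely. The small dose also limits any antiviral slowing of translation.

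Could cells look green without the suppressor acting? Lipofection can increase autofluorescence, mCherry can contribute a little signal in the green channel, and the reporter may leak. The empty-vector and single-colour controls reveal these effects and allow the gate to be set above them. Because the reporter is integrated, cells also need no second successful delivery to register a response.

Does harvesting at 20 hours distort the count? Plasmids enter nuclei most readily during mitosis, and A549 cells divide roughly daily, so some will respond too late to be scored. Many will have divided with hours to spare for making fluorescent protein, though. A later percentage could be higher, but delivery and onset are part of how well this plasmid works under the stated conditions.

I am fairly confident that this will give a fair estimate of the share of live cells showing detectable readthrough at 20 hours. Go ahead with the three transfections.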